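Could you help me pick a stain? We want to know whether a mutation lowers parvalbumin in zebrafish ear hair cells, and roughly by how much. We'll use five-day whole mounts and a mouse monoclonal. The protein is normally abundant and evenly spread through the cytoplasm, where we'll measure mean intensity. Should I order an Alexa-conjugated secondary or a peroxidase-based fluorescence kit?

Any comparison of brightness depends on whether the weakest pool of interest is visible in the control. If it isn't, control and mutant both look empty, and a loss goes unnoticed. That happens with Cdh23 in these same cells. A conjugated secondary labels the bundles, but it takes biotin, avidin-peroxidase and tyramide to reveal the sparse cell-body pool that myo7aa mutants largely lose.

For that to happen, though, there must be a sparse pool to miss. Your protein fills the one compartment you're measuring, so a decrease will register as dimming. Order the Alexa conjugate and image both genotypes at the same unsaturated settings. Its roughly linear signal suits the estimate you want.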